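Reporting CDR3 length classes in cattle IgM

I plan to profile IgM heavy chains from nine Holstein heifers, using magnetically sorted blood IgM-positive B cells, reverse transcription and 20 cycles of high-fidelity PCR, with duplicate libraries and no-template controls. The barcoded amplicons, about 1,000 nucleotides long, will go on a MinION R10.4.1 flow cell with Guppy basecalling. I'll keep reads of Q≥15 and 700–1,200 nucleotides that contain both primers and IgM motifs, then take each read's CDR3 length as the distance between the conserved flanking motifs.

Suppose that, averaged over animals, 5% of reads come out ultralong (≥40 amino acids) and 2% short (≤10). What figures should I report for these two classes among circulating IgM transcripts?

My first thought is nanopore insertions and deletions, since I'm measuring length on individual reads. Q15 allows about 3% error, only part of it indels, which are mostly one or two bases long and partly cancel. I'd roughly expect a short CDR3 to be off by zero or one nucleotide, and an ultralong one by a few. That is about one amino acid at worst for most reads. Conventional cattle CDR3s cluster in the twenties and ultralong ones mostly around 50–65, so few lie near enough to 40 to cross it. The short boundary is more exposed, because it sits on the tail of the main distribution, but moving from 11 residues to 10 needs a net loss of two or three bases in about 33. That should affect a small minority of borderline reads, provided I round to the nearest codon.

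Could I be selectively losing the ultralong molecules? They carry roughly 100–140 extra nucleotides, so a typical 1,000-nucleotide amplicon becomes about 1,100–1,140, still inside my window. A length difference of 10–15% should cause only modest bias over 20 PCR cycles with adequate extension, and little in sequencing. The read-length histogram will show whether the upper cutoff clips that peak, but I don't expect much loss.

I'd therefore report about 5% ultralong and 2% short among circulating IgM transcripts, with the spread across the nine heifers and no correction factor. These are transcript proportions, which need not equal the proportions of B cells or clones.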